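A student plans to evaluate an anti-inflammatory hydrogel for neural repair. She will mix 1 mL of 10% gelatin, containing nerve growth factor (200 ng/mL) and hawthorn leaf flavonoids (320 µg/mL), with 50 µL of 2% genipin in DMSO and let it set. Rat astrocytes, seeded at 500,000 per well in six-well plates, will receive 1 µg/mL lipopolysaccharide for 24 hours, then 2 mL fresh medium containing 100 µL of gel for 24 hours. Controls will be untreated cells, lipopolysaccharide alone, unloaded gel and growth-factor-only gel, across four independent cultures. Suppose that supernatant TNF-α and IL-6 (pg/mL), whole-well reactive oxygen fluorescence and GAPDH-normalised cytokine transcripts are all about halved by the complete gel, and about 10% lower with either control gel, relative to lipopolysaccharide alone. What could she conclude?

If her conclusion proved wrong, the likeliest hidden step would be cell loss, since fewer astrocytes would give less cytokine and less whole-well fluorescence. Complete leaching would deliver roughly 0.2% DMSO and 200 µM genipin, although much of the genipin is consumed by crosslinking. Both control gels contain these too, and lower the signals by only 10%.

That leaves the flavonoids, at no more than about 15 µg/mL. They would have to remove nearly half the cells, which is unlikely at that dose. More decisively, cell loss alone would not halve GAPDH-normalised transcripts, because the reference falls with cell number. Flavonoids could also quench the oxidation probe or scavenge oxidants directly, but that would not explain the matching falls in cytokine protein and RNA.

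She can reasonably conclude that the complete gel reduces inflammatory cytokine expression and secretion, along with the oxidative signal, in lipopolysaccharide-stimulated rat astrocytes, and that adding the flavonoids accounts for most of the effect. A viability count would be useful confirmation. She would need a flavonoid-only gel to learn whether growth factor contributes to that effect, and separate experiments to show neural repair.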